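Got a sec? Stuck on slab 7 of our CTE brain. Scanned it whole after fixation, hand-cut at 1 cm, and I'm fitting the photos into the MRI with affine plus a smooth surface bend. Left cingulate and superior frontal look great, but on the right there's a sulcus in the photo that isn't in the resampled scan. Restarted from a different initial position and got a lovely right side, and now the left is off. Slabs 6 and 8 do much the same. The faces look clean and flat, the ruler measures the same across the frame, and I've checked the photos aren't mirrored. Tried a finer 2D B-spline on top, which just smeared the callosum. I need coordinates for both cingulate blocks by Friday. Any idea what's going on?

Your hemispheres have probably shifted relative to each other between scanning and cutting. Even fixed, they can hinge about the callosum and slide front to back, so one flat cut passes through two different planes in the MRI. That would explain why either side fits alone, and why slabs 6 and 8 agree. A smooth bend can't make a step at the midline, and a 2D B-spline can't fetch a sulcus from another depth.

You can check with the two fits you already have. Compare their depth and tilt near the midline, then do the same for 6 and 8. A similar or gradually changing offset supports hemisphere movement. A knife step could also do it, but is unlikely with those flat faces.

Drop the B-spline and register each photo twice, once with each hemisphere's 3D MRI mask, starting from that side's good fit. Fit rigid, then affine, then in-plane displacements at about 32 control points. Finish by optimizing in-plane and through-plane displacements together, so depth changes can replace false stretching. Leave room for 7 mm or so in depth. On each side, the three slabs should come out in order, roughly parallel and about 1 cm apart.

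Blend the transforms to avoid a seam through midline blocks: T(x) = w(x)T_left(x) + (1 − w(x))T_right(x), with w falling smoothly from one on the left to zero on the right. There's no established transition width, so choose one that aligns the callosum without folding.

Map each cingulate block through the blended transform into the original whole brain scan. Check the cingulate sulcus, callosal sulcus and ventricular corner on each side, aiming for agreement within 1 to 2 mm, and confirm that the missing right sulcus now appears. Remember that the photo locates the block's face, so for its center, move half the block's thickness into the slab.

If the new fits aren't ready by Friday, take the left coordinates from your good left fit and the right from your good right fit, after the same local checks. Failing that, place each block by hand on an oblique reslice in 3D Slicer, and report the method and estimated uncertainty.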